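A complementation test is meant to show that returning a gene repairs a mutant. For *Pseudomonas syringae* in bean leaves, a growth defect can be plain at four days while rescue by a plasmid takes two weeks, possibly because gene dosage or expression differs. An early harvest says that the repair has failed.

The difficulty is general. Until enough time has passed, something that works slowly gives the same reading as something that doesn't work.

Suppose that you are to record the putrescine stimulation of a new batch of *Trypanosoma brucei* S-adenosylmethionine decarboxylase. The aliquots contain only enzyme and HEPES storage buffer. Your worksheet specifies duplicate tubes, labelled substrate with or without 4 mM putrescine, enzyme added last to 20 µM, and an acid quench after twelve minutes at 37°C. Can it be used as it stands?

The order of addition fixes how long the treatment has to work, and whatever develops afterwards is missed. Putrescine is the counterpart of the plasmid, and the quench is the harvest. Activation of this enzyme appears slow despite the high concentration, so a good batch could be rejected as poorly responsive. Leaves can just be picked later, but a rate should be steady while it is measured, so add the extra time before the reaction.

1. Prepare enzyme in assay buffer without substrate.
2. Give one arm 4 mM putrescine and the other buffer.
3. Cap both and incubate for two hours at 37°C. This is a working condition, not a proven minimum, and reportedly doesn't alter basal activity.
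4. Start with a small volume of prewarmed labelled substrate, maintaining the putrescine concentration, and seal at once with the CO₂ trap fitted.
5. Quench within the linear range, subtract blanks, and divide the stimulated rate by the basal rate.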